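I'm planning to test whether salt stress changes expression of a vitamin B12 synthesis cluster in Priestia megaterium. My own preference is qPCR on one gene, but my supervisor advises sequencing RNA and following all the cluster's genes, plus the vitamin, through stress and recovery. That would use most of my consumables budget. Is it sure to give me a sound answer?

Yes, in one important respect: your conclusion will no longer hang on which gene you happened to pick. You will see, within the precision of your replicates, whether the genes agree and whether they follow the vitamin. What hasn't been shown is that the full schedule beats a smaller panel or fewer time points.

With one gene, you can report "no effect" or "induced" while other genes and the product are going down. Those conflicting RNA-seq readings are a fact for the microcystin cluster in one Microcystis strain short of nitrogen. Your organism, cluster and stress all differ, so your genes may agree, but one assay could never tell you.

To follow the advice, set up three salted and three unsalted cultures. Once a day, at the same time, take RNA, B12 per cell and an osmotic stress indicator. Return the cells to ordinary medium, handling controls identically, and carry on sampling, because some transcripts can lag behind the product. Ask for stranded libraries so that antisense RNA isn't scored as message. Then graph each gene with the vitamin.

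If money forces you to start small, check your favourite gene against another synthesis gene and a distant tailoring or transport gene. Run qPCR on random-primed cDNA from at least three stressed cultures and three time-matched controls, with efficiency-tested primers and reactions lacking reverse transcriptase. Subtract quantification cycles between genes within each culture, and see whether salt moves those gaps.

If it does, the readings conflict, for whatever reason, and you need every gene. If the confidence intervals are broad, add replicates. If they rule out a shift you would care about, your marker covers those genes under those conditions, although the trio could still miss something.

Since your question is about the whole pathway and you have no validated marker, I would spend the money on your supervisor's design.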